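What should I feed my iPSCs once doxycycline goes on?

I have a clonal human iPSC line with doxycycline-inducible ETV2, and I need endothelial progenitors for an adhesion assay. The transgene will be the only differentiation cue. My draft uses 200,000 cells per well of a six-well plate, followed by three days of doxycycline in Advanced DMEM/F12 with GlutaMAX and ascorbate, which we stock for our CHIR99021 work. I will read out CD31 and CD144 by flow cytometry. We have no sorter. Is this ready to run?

Best answer: Change the medium first. Use plain, insulin-free DMEM/F12. With ETV2 alone, your Advanced formulation is likely to leave only about a third of cells double-positive. Even mTeSR does better, at roughly four-fifths, but plain medium at high density should exceed 95%.

Advanced DMEM/F12 sounds like a simple base, but it contains insulin, which lowers purity here. Leave out ITS and standard B-27 for the same reason. Insulin cannot be the whole explanation, since mTeSR contains it too.

You also need about ten times as many cells, because numbers fall in plain medium.

1. The day before induction, plate about 2 million single cells per well on Matrigel in mTeSR with 10 µM Y-27632.
2. After 24 hours, check that the layer is nearly confluent.
3. Rinse off the mTeSR and add plain DMEM/F12 with 1 µg/mL doxycycline. Add no serum or growth factors.
4. Renew that medium on each of the next two days.
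5. At 72 hours, look for uniform cobblestones. Colony-like clumps suggest unconverted cells.
6. Harvest with Accutase, count viable cells and stain for CD31 and CD144.
7. Calculate yield as viable cells harvested × double-positive fraction ÷ cells seeded. Expect less than one, and plate enough wells to cover the loss.

If you need more cells, grow them afterwards on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Two days should give roughly four cells per starting stem cell. I would do this before your adhesion assay anyway, since markers do not prove maturity and function has only been checked after expansion.

These expectations rest on very few lines. Try 1, 2 and 3 million cells per well in three independent runs before setting a pass mark for your clone. If purity disappoints, check the medium label and starting confluence first.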